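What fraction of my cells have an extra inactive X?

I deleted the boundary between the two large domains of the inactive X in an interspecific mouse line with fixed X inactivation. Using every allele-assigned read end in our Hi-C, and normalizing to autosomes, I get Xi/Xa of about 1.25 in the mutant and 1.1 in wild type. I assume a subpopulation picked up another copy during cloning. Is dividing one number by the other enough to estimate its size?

There may be no such subpopulation. Your totals include cis pairs, which can overrepresent the Xi, possibly because folding affects how many contacts are recovered. Dividing by wild type assumes that both lines share the same bias, and a boundary deletion can increase it.

Recalculate from trans pairs only. After deduplication, require MAPQ ≥ 30 on both mates and throw out Xi–Xa pairs. Give each mate an allele using only the variants it covers. With I and A denoting end counts from the parents that supplied the Xi and Xa, use:

Xi/Xa = [I(X)/A(X)] / [ΣI(autosomes)/ΣA(autosomes)]

Leave autosomes with plainly abnormal ratios out of the sums, and use the normalized scatter of the others to judge noise.

Then repeat with cis pairs, and with cis pairs at least 20 kb apart. If the excess appears in cis but vanishes in trans, it is probably an artifact. If it persists, count X copies by FISH. The trans estimate has had little validation and has not been tested on low-level mosaicism, so don't quote a small percentage from it alone.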